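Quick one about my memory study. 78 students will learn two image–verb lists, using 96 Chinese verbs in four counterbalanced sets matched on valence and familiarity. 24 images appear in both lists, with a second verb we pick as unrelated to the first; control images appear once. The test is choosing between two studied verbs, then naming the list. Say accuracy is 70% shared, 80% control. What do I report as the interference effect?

I'll follow one pairing from study to score. A verb is learned with an image, and in the shared condition that image also acquires another verb. Could related meanings help or confuse recall independently of the shared cue? The second verbs are chosen to be unrelated, and the sets are matched and counterbalanced. To explain ten points, overlooked associations would have to be common and strong, so I doubt a few stray ones matter.

Next, the memory has to become a choice. Both options were studied, so simple verb familiarity offers little help, provided the foil belongs to another image in both conditions. Some forgotten pairs will be guessed correctly, but chance is 50% in each condition, so guessing compresses the difference without creating it. Finally, someone may choose the right verb and name the wrong list, so I'd score that second response separately.

Taking your figures as verb-choice accuracy, I'd report an interference effect of 10 percentage points, 80% for control minus 70% for shared, with a confidence interval from the within-student differences. I'd also compare each list with its own controls, since the first-list cost measures retroactive interference and the second-list cost measures proactive interference.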